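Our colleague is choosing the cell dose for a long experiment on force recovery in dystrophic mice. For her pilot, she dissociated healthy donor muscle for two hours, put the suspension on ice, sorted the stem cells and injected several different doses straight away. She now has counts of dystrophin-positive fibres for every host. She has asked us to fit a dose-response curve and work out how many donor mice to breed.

A curve from this pilot may overstate the donors needed, because both yield and potency depend on the isolation. Her cells spent two hours in enzymes, which activate p38 and JNK and reduce survival and engraftment. The ice arrived after the harm.

Before breeding, she should repeat a small pilot with both kinases blocked. Use 10 µM SB202190 and 2.5 µM SP600125 during digestion, red cell lysis, staining, sorting and collection, and a tenth of those concentrations for harvest and washes. Digest for 20 minutes at 37 °C, remove the released cells to ice-cold buffer with the full inhibitor dose, and give the residue 20 minutes in fresh solution.

Evidence on the size of the graft benefit is too slight to supply a correction factor. She should include a DMSO-only arm, confirm that treatment lowers phospho-HSP27 and phospho-c-JUN, and refit the curve. The number of donors is then the new dose multiplied by the number of muscles injected, divided by the new yield per donor.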